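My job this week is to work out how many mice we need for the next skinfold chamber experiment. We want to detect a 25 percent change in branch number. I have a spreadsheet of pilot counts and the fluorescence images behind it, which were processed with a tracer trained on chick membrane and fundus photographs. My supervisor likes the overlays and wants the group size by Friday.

Most people would put the spreadsheet's mean and standard deviation straight into a power calculation. But this tracer can turn one thick vessel into a web and count forks repeatedly, inflating counts up to roughly tenfold despite sensible lengths and attractive overlays. My variance might largely reflect vessel width.

I will first hand-mark junctions along the widest vessels, then zoom in on their overlays, looking for loops inside the lumen and duplicate markers. If those are common, I will recount the pilot manually and calculate from that. Dividing by ten would be guessing.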